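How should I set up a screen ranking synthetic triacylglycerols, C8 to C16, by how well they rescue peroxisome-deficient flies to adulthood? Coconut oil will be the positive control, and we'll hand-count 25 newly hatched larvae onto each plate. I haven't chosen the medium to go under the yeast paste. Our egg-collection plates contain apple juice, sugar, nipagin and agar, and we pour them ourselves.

Uneven crowding is the classic problem in survival screens, but counting larvae takes care of it. Think instead about ranking many treatments against a single background. If something in that background aggravates the defect, each score reflects how well the animal tolerates the combination, as well as how much the treatment helps.

Your collection plates would bring in nipagin, which can injure mitochondria, already a weak point in these mutants. Mildly toxic synthetic fats probably compound the injury, though that hasn't been demonstrated. Useful chain lengths could score zero.

Nipagin can mask rescue by C12 and C14 fats even when the coconut oil control looks fine. For other lengths, you'll have to find out. Pour your agar in two versions, differing only in nipagin, and run every fat, the oil and plain paste on both, with healthy larvae as well as mutants. Begin with five fresh plates per condition and track microbial growth. Rank fats by their gain over plain paste on the same agar, and reject none on the preserved plates alone.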